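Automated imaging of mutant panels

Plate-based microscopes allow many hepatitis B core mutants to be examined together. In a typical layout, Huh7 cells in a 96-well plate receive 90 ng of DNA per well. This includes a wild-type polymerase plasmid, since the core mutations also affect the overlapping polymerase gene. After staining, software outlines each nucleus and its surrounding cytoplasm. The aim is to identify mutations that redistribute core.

The usual approach is to add polymerase generously so that every cell is complemented, but excess polymerase favors cytoplasmic core and can hide nuclear mutants. Start below one part polymerase plasmid to five parts core plasmid by mass, such as 10 ng plus 80 ng. This boundary is only a working guide, so include lower doses and polymerase-free wells, balanced with empty vector. Wild type may itself be nuclear at early times or low expression. Establish its baseline on each plate with matching dose, fixation time and antibody, and confirm comparable expression by immunoblotting parallel cultures.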